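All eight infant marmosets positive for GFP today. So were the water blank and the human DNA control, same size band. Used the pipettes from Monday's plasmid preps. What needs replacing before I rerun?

Replace the water, working primers, master mix and any buffer or tips opened with those pipettes, and stop using the pipettes for PCR setup. Plasmid carryover is the likeliest cause if Monday's construct contained GFP, followed by old amplicon. None of today's calls stands.

1. Set up away from the plasmid and gel benches, with pipettes that have handled neither, filter tips, fresh tubes and a clean coat.
2. Wipe the bench and racks with fresh 10% bleach, leave ten minutes and rinse. Dismantle and clean the suspect pipettes as the maker allows. Ethanol won't destroy DNA.
3. Before using any samples, run three water blanks, fresh human DNA and a known positive genomic DNA, added last.
4. If the negatives are clean, rerun the infants. If they still amplify, reorder the primers and move benches.
5. Re-extract any infant DNA touched by those pipettes, including an extraction blank, since clean water controls won't reveal contaminated samples. Hair roots are best because marmoset blood can carry a twin's cells.

Should the band persist, test the blank with plasmid backbone primers. A strong product points to plasmid, while GFP alone suggests amplicon, which you can sidestep with primers outside the old product. Freeze the new reagents in single-use aliquots so the next accident costs one tube.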